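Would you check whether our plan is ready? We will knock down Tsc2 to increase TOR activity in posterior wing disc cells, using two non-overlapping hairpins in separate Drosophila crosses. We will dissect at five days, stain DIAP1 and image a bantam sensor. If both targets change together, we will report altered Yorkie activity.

Most people would ask about off-target knockdown, but your two hairpins address that. What remains is the assumption that a target speaks for only one regulator. A widespread disturbance can recruit another, and the effect gets credited to the first. Bacteria without efflux pumps, for example, induce an iron-starvation gene through envelope stress, falsely implying iron shortage.

Your knockdown is the disturbance, and you can expect both targets to drop. You would report Yorkie inhibition, although a response promoting cell death might explain both decreases.

Hyperactive TOR reduces DIAP1 and bantam with no detectable reduction in Yorkie activity, so revise your criterion. Require a fall in several transcriptional reporters, such as fj-lacZ and a minimal diap1 enhancer, validated by Yorkie knockdown and ideally backed by reduced enhancer occupancy. Nuclear staining is no substitute, since TOR inhibition makes pouch Yorkie more nuclear and less phosphorylated even as binding and output decrease. Without reporters, describe only the two decreases and favour a Yorkie-independent explanation.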